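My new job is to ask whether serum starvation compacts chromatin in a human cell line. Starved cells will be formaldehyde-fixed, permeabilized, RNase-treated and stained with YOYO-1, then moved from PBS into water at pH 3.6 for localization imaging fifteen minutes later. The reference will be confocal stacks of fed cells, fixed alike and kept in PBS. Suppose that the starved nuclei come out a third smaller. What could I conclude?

The two groups differ in what happens to them after fixation, since only one meets a sudden change of medium. It's tempting to treat a fixed specimen as rigid, but it can still change size, and any such change gets credited to the biological treatment.

My starved cells are the ones getting the acid. I'd have guessed that water would swell them, making the comparison conservative. In fact, fixed human nuclei plunged to pH 3.6 shrink by around 40% in ten minutes despite the lack of salt. The mechanism is unknown, and the figure rests on thin evidence from one line, but it's enough to account for my whole supposed result. I couldn't conclude that starvation did anything. Nor would dividing by 0.6 rescue the fine structure.

I'll compare volumes with both groups in PBS on the same confocal. For the localization images, both get slow acidification, which distorts far less and gives cleaner flashes. That means sealing them in fresh PBS containing 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase, then waiting three to five hours while a spare preparation shows the pH approaching 3.7. I'll restack the same nuclei afterward to check that each group has kept its volume.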